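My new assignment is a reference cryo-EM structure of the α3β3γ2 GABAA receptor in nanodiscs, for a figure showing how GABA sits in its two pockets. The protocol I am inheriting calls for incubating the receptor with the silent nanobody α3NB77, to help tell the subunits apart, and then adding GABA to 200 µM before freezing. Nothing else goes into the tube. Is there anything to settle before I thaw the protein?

The nanobody goes in first, which would matter with the potentiator α3NB83. Adding that one before GABA leaves a pocket closed without visible agonist, and I would reverse the order for it. My only binder, though, is α3NB77. With this silent nanobody and saturating GABA, both pockets fill as usual, so I have no reason to rewrite the protocol or compare mixing orders. I will prepare the grids as written, look over the density during routine building, and model GABA at both sites.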